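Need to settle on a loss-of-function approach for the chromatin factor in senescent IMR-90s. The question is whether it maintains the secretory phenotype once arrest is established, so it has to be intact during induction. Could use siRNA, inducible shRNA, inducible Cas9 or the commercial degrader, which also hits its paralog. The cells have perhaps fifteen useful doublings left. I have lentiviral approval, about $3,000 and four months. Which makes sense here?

I'd use inducible shRNA, with the degrader as an independent check. You can build the lines while the cells still divide, leave the factor intact during induction and then sustain knockdown long enough for the secretory phenotype to change. Cas9 is the poorest fit, because DNA breaks can themselves feed that phenotype and arrested cells leave you with a mixture of edits.

Use a single-vector, dox-inducible miR-E system. Test four or five hairpins and keep the best two plus a non-targeting control. Transduce at an MOI of about 0.3 to 0.5, select pools in roughly 1 µg/mL puromycin and freeze some straight away. That should cost four to six doublings. Use tetracycline-free serum, and confirm that protein levels are normal without dox.

Induce senescence your usual way, or with 10 Gy irradiation, and confirm arrest by EdU about ten days later. Then add 0.5 to 1 µg/mL dox, refreshed every two days, for seven to ten days, treating the control hairpin identically. Blot for the protein in the senescent cells, because chromatin factors can persist without division. Measure IL6, CXCL8 and IL1A transcripts, plus IL-6 and IL-8 in 24-hour conditioned medium normalized to cell number, and check that the cells remain arrested.

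Allow roughly $700 for cloning and virus, $400 for the degrader and $1,500 for readouts. Six weeks to make the lines leaves time for three staggered replicates.

Try the degrader while you clone, since it gives an early answer for both paralogs together. If only the degrader has an effect, suspect redundancy or incomplete knockdown, and add siRNA against the paralog. If the cells run out of doublings during selection, switch to siRNA after arrest, at 10 to 20 nM repeated every three to four days.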